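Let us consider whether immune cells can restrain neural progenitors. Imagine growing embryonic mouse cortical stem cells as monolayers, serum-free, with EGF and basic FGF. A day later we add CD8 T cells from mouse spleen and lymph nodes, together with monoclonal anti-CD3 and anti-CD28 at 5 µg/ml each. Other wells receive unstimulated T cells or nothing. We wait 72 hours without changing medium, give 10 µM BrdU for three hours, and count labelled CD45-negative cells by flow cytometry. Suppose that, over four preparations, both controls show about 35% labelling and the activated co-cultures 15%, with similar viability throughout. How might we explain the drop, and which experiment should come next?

A fall from 35% to 15% means that fewer than half as many neural cells are making DNA during the pulse. With T cells gated out and viability similar, I read that as slower cycling or cell-cycle exit.

Could the antibodies do it directly? At 5 µg/ml, each is roughly 30 nM, enough to occupy its target. But neural progenitors lack a conventional surface CD3–receptor complex and CD28, and have little Fc-receptor activity. Halving their labelling by that route seems very unlikely.

Could something run out? Activated T cells consume roughly a few picomoles of glucose each per day. At 100,000 per ml, that removes about 1 mM over three days, against roughly 20 mM in typical neural medium. At several million per ml, depletion and acidification would matter, so I'd check the spent medium if the cultures are that dense. T cells should consume little EGF or FGF. BrdU, at 10 nmol per ml, also exceeds the roughly 2 nmol that a million cycling cells might incorporate in three hours. Cytokines, meanwhile, act at subnanomolar concentrations that activated cells can reach within a day.

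My likeliest explanation is that activated CD8 cells release a cytostatic factor, with interferon-γ the leading candidate. Next I'd transfer cell-free medium from activated or unstimulated T cells onto fresh progenitors, matching glucose, pH and growth factors, with interferon-γ-neutralising antibody or an isotype control. Suppression that transfers and is relieved by neutralisation would implicate interferon-γ, while failure to transfer would point towards contact or a short-lived mediator.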